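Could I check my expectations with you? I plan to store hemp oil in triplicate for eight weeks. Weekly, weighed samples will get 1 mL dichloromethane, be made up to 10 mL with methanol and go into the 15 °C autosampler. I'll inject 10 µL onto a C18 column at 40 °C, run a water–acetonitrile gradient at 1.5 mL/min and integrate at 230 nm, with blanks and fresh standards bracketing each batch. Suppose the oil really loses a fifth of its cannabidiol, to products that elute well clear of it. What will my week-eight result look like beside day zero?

Let's imagine that week eight gives the wrong answer despite clean blanks and good standards. We would suspect something peculiar to the oil, since the standards never experience that matrix.

One candidate is triglyceride separating in the 15 °C autosampler and taking cannabidiol with it. But the dichloromethane helps dissolve the oil, and cannabidiol is very soluble in methanol. Even if 50 mg separated and concentrated cannabidiol fivefold, we would lose only about 3% from 10 mL. With similar sample weights, that loss would also occur at day zero and largely cancel.

Another is that ageing oil forms conjugated dienes, which absorb near 230 nm and could fill in the missing area. To hide even a quarter of the decline, they would have to contribute 5% of the original peak at the same retention time. Most remain on triglycerides, which are retained far longer than cannabidiol, so this is unlikely with an adequate column wash.

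We should therefore see about 80% of the day-zero cannabidiol per gram of oil, within a few percentage points. The peak will be a fifth smaller after correction for sample weight and standards, and any products that absorb at 230 nm will appear separately.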